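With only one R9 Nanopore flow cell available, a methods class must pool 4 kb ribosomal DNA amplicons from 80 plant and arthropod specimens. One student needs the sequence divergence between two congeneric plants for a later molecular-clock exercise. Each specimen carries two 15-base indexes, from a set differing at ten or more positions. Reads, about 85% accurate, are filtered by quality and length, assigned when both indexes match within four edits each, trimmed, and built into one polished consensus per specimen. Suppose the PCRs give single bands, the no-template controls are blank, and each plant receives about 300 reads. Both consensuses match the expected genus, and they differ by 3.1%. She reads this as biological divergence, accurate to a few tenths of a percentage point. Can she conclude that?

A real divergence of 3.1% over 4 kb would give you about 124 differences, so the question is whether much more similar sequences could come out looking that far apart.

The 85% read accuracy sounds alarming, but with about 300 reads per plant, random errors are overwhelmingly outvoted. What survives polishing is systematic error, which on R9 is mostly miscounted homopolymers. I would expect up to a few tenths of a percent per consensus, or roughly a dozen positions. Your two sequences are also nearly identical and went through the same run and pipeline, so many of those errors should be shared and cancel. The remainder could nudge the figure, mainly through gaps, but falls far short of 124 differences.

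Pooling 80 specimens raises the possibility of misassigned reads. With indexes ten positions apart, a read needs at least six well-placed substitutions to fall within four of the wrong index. But you allow edits, which include insertions and deletions, and those are common in R9 reads. They can shift one tag into resemblance with another, or let nearby sequence pass as a tag, so the six-error margin is not assured at either end. What you need to know is how many of each plant's 300 reads are really its own. Single bands and clean controls only vouch for the PCR, and identifying a genus tolerates far more error than dating a split does.

You might expect the correct reads to win the vote anyway, and no amount of thought about these numbers would settle it. Experimental results suggest that they don't reliably do so. Matching this loosely can leave errors at the percent level, where strict matching leaves a few tenths. This hasn't been examined widely and may spare some specimens, but it could account for much of your 3.1%.

So no, you can't draw that conclusion yet. Sort your reads again, requiring both indexes within two edits, and compute the divergence from fresh consensuses. Make sure at least 30 reads survive per plant, ideally 100 or more, and compare them with references for the class's specimens to see that arthropods and unrelated plants are absent.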